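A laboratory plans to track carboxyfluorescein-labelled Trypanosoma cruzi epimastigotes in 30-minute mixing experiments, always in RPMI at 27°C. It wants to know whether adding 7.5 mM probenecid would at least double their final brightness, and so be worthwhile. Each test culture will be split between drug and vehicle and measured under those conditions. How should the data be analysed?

Variation among cultures would ordinarily be a concern, but splitting gives each its own control.

An inhibitor is being judged here at the growth temperature, and a block can look slight wherever the underlying process is slow. Indeed, probenecid's effect on these cells is much plainer at 37°C, probably because untreated cells then lose dye faster. A cool assay can wrongly suggest that no sensitive transporter exists.

This laboratory, however, is drawing no conclusion about transporters. It wants the gain in brightness at 27°C, the only temperature it will use. A small gain there is the true answer, and a larger one at 37°C could not change the decision.

Proceed at 27°C. For each culture, divide the treated median fluorescence by the vehicle median. Average the log ratios, calculate a confidence interval, and adopt probenecid only if the result supports at least a doubling.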